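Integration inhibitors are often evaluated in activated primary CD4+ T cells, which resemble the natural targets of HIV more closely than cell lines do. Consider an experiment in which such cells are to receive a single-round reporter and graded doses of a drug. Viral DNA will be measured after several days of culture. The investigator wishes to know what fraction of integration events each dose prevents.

It is tempting to wait a week for unintegrated DNA to clear. Doing so assumes that integrated copies are retained equally at all doses. In activated primary cells, however, untreated copies fall sharply between days 3 and 7, whereas they remain stable with the LEDGIN CX014442 above its IC50. The reference shrinks and the drug appears weaker. With imaging, which also detects unintegrated DNA, late counts can even increase with dose.

CX014442 reduces expression from the proviruses that do form, and one plausible account is that silent cells keep pace while expressing cells are outgrown. Other drugs need checking too. With raltegravir, copies fall at most doses but remain fairly stable at a high one.

Prepare replicate cultures for vehicle and every dose, together with uninfected cells, and harvest on both day 3 and day 7. Measure integrated DNA by nested Alu-LTR qPCR and cell number by qPCR for the single-copy gene CCR5. Estimate background from the uninfected cells and from reactions lacking Alu primers, which reveal signal from unintegrated DNA. Then calculate the following quantities.

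Copies per cell = background-corrected copies ÷ (CCR5 copies ÷ 2).

Relative integration = treated copies per cell ÷ same-day vehicle copies per cell.

Retention = day 7 copies per cell ÷ day 3 copies per cell.

Compare retention across the whole series, including the highest dose. When it varies with dose, late counts must not be interpreted as initial integration. That finding establishes that timing matters and does not identify the cause. When retention is uniform and signals exceed background, either day is suitable, because normalization removes the common loss. Signals near background permit neither conclusion.

Although the relative accuracy of the two days is untested, the practical rule is to adopt corrected day 3 values as the estimate of integration and publish both dose-response curves.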